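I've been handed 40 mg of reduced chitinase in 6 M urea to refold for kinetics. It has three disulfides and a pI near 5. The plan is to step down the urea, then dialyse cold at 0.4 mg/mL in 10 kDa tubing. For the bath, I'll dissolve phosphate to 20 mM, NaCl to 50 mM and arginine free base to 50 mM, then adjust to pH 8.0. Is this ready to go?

Reading it through, I see that the last step undoes something an ingredient has just done. That is harmless if the change is incidental. But when an additive alters its surroundings, some of its benefit may come from the alteration, and I can weigh out exactly the right amount while cancelling much of its use.

My additive is a base, and it will carry this weak buffer to about pH 10–10.5. That probably helps, by making the chains repel one another more strongly and letting wrong disulfides reshuffle faster. A chitinase that refolds in the alkaline mixture can aggregate once it is brought back down. The evidence is only qualitative, from one enzyme, but I could lose most of my 40 mg and decide that arginine was useless.

So I won't commit the batch yet. I'll set the phosphate and salt to pH 8.0 first, add 8.71 g/L free base, and record the cold pH without correcting it. I'll take separate portions to pH 9 and 8 with HCl. Each bath gets one small bag for about 16 hours, then 6–12 hours in fresh buffer. After spinning, I'll assay all three at the same pH, and the remaining protein goes into whichever returns the most total activity.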